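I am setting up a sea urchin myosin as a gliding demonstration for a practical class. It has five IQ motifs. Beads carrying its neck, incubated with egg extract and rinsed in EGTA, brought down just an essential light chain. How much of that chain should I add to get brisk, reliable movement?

The usual approach is to saturate with the recovered chain, but rinsing selects the tightest binder, and an excess can slow the motor, probably by displacing other partners. Calmodulin may fill most sites in EGTA yet rinse away.

Compare pulldowns in 1 mM calcium and 1 mM EGTA, and test calmodulin either way. Coexpress both chains, then measure gliding in EGTA while titrating calmodulin (0–10 µM), essential chain, and both together. If calmodulin helps and essential chain opposes it, give the class coexpressed motor supplemented only with saturating calmodulin.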